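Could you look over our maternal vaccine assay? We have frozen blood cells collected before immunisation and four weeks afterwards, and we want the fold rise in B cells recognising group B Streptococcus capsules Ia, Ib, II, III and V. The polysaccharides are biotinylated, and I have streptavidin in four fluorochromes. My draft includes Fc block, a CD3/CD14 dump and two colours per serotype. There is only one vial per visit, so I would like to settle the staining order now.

All five capsules display terminal α2,3-linked sialic acid, a ligand for Siglec receptors, so a B cell can bind your probes without having a matching antigen receptor. Such cells survive a dump channel, a streptavidin decoy and dual labelling. By padding the baseline, they could shrink your apparent fold rise.

The essential addition is unlabelled anti-Siglec-9 at 10 µg/mL before the probes.

1. Give each serotype a unique colour pair, leaving the sixth pair empty to measure background.
2. Complete viability staining, Fc block and surface staining, with washes.
3. Add the anti-Siglec-9. Try 15–20 minutes on ice without washing, although the best timing is unsettled.
4. Set aside a no-multimer control. Stain the rest for 30 minutes on ice, titrating around 2.5 µg/mL, and wash.
5. Score cells positive for their assigned pair and negative for the other two colours. Tabulate cross-reactive cells separately.

Support for this blocker is still thin, so first compare blocked and unblocked halves of a spare donor sample. You want fewer multi-serotype cells with the single-serotype populations preserved.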